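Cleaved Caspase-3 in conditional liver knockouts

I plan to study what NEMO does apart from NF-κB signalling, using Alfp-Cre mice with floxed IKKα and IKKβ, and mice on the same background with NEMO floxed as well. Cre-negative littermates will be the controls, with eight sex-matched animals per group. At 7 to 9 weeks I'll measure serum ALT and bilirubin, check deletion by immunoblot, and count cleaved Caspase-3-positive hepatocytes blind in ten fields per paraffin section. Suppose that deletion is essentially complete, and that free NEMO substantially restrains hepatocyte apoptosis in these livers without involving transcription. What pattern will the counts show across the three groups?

The counts should be lowest in controls, intermediate in the IKKα/IKKβ double knockout and highest in the triple knockout. Healthy liver has very few apoptotic hepatocytes. Removing both kinases disables NF-κB survival signalling but leaves NEMO to restrain apoptosis, and deleting NEMO removes that remaining protection.

The difference could be hidden if losing NF-κB already drove apoptosis to a ceiling. However, a substantial restraint by free NEMO means that the double knockout is below that ceiling. Apoptotic cells are also cleared within hours, so a section samples ongoing death and leaves plenty of room for a higher count. With deletion essentially complete, both mutants share the loss of IKK-driven transcription, so that cannot explain a gap between them. Eight animals per group, counted blind and analysed as one value per mouse, should resolve a substantial effect.

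The expected order therefore holds. Controls will be near zero, double knockouts will show some increase, and triple knockouts will have clearly the most cleaved Caspase-3-positive hepatocytes.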